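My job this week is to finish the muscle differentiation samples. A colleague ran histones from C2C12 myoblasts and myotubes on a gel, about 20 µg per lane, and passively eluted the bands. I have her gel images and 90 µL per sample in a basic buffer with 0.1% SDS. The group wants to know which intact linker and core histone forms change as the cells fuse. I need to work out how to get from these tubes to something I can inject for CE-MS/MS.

The usual first move against SDS is to crash the protein out with cold acetone. But my histones are sitting in base, where acetone probably condenses into compounds that attach to protein. I could get ladders of +98 Da peaks that look like new proteoforms. I could also end up with plenty of H4 and no detectable H1. Would keeping everything icy, or cutting the incubation short, fix that? Neither is reliable. Methanol/chloroform/water and gel filtration are unattractive too, since they can lose much of some histones.

So I need trichloroacetic acid (TCA) at about 25%, which holds on to H1 and leaves a pellet I can redissolve. A third of 90 µL is 30 µL, so that is how much 100% (w/v) TCA I will drip in. I will invert, give it 30 minutes on ice, spin at 10,000 × g for 10 minutes at 4 °C, and gently pipette off the liquid.

Acetone comes in only now, when the pellet's acidity should make it safer. I will do two ice-cold 500 µL washes, spinning each at 16,000 × g for 5 minutes at 4 °C. Then the pellet gets 20 minutes of air-drying at room temperature, 100 µL of LC-MS water to dissolve it, and a run to dryness in the vacuum concentrator. Once no acetone remains, I can add 50 mM ammonium acetate, pH 9. I will choose that volume assuming that as little as half the protein is left.

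I should not take this on trust, as the evidence is slim. I will put a five-histone standard through first and run input, eluate and redissolved pellet side by side to see which stage costs me each band. Against the unprocessed standard's spectra, I want H1 still present and no fresh +98 Da ladder. TCA leans toward H1, so I must watch H4 and correct family ratios for recovery. Much lighter loads or extra SDS would mean checking again.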